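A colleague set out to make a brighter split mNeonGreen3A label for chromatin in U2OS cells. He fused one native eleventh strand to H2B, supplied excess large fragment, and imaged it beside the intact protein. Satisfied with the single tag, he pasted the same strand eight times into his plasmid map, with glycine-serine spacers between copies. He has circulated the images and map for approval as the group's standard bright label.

The map should be revised, because his control shows only that the strand works alone. Repeated native mNeonGreen3A strands complement poorly, and neither spacers nor extra partner cures this. At eight copies, he risks a label many times dimmer than it could be. Hydrophobic association between repeats is the likely reason, though it has only been inferred from a predicted structure.

The essential change is to remove the last three residues, an aspartate and two methionines, from all eight strands. The barrel hardly needs them. On the remaining 13 residues, he should try one and two terminal aspartates, each with either phenylalanine or tyrosine at position 12.

No edit is guaranteed, so selection must use eight-copy H2B fusions, with his original array as the comparator. He should coexpress a reference from each tag transcript, use fourfold excess marked partner plasmid at fixed total DNA, and compare median split-to-reference ratios in marker-positive cells. The intact protein remains a useful benchmark. Approval should also require unchanged emission and no aggregates in high expressers.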